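A manganese ion has 23 electrons and a zinc ion has 28. An enzyme can retain manganese, probably from its bacterial host, even when crystallised with added zinc. If the crystallographer builds zinc into the site, refinement simply lowers its occupancy to about 0.8, and the map looks fine.

Software that divides animal tracks into resting and roaming often assumes Gaussian scatter. A stray frame is then so improbable that the software explains it as a change of state, chopping long bouts into fragments. In each case, a wrong premise reappears as a distorted fitted value.

**Exercise.**

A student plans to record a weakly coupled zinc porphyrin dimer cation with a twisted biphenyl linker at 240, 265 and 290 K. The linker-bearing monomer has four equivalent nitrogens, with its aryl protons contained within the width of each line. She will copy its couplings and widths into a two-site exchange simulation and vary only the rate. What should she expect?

**Solution.** The copied width is another premise that the fit cannot question, so its error must go elsewhere. It matches the assumed metal or scatter, and the rate matches occupancy or switching. Hopping narrows the proton contribution by up to √2, which her model forbids. Faster exchange is its only way to sharpen lines, so she should expect bad fits or, on theoretical grounds, overestimated rates.

Success at 290 K with halved nitrogen couplings and unchanged widths would not demonstrate negligible protons or the fast limit, because proton narrowing probably masks exchange broadening. Like the crystallographer, she needs independent evidence. She should measure the proton couplings by ENDOR and let the largest, perhaps five, exchange with the nitrogens. At each temperature she should refit the monomer's residual width with those protons present, then fix it and fit the rate.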